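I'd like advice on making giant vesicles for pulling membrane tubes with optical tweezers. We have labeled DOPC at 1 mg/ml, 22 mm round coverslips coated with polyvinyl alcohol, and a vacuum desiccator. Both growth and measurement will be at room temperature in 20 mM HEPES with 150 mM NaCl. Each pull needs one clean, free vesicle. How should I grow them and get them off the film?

Treat growth and release as one problem, because the medium affects what you will be trying to detach. Separate, loosely held objects need only a nudge, while a crowded, anchored layer tends to come off in chunks.

With your NaCl, expect the second situation. DOPC swells into large hemispheres packed together on the film, perhaps because salt modifies bilayer stiffness and spacing. The tapping that works in low-salt recipes would give you clusters, with little free membrane to approach. Even brief sonication would leave smaller vesicles with debris and internal tubules, which are poor subjects for tube pulling.

Give them room to grow apart, then wash them off softly. Spread 5 µl of your stock uniformly over a coverslip, dry it under vacuum for at least two hours, and swell in 1 ml of buffer for about an hour. Taking care not to knock the chamber, gently pipette 200 µl up and down just above the surface. Use a cut tip to transfer into a chamber pretreated with 3 mg/ml beta-casein for five minutes. You should find single vesicles of roughly 10–100 µm. The load is only a starting point, so reduce it if you see clusters, and pipette more gently if you see tubules.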